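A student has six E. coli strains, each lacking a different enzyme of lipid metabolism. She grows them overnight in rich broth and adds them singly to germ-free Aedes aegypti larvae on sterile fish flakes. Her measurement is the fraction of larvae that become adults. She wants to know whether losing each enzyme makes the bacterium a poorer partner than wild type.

Start every strain near 10³ CFU/mL, reserving 10⁸ for rescue. To see why, let I be the cells added per milliliter and G those subsequently produced on the flakes. The broth-made share of biomass is roughly

f = I / (I + G).

Suppose G is 10⁷. With I = 10⁸, f is about 90%, whereas with I = 10³ it is about 0.01%. Larvae digest both sources, and broth-made cells probably carry nutrients a mutant cannot produce on flakes. A large f can therefore erase the difference between mutant and wild type, so even strains that look normal at high dose need testing low.

A small f requires growth, which excludes strains unable to multiply in the water. Use washed cells and equal rations, then count CFU over time in water and washed larvae. Impaired development with normal counts suggests a metabolic role, which complementation should confirm. Low counts require retesting at intermediate doses.

This argument proves no mechanism, and experimental support is sparse. Check wild type at 10³, 10⁴, 10⁶ and 10⁸ against axenic controls, and choose the lowest reliable dose.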